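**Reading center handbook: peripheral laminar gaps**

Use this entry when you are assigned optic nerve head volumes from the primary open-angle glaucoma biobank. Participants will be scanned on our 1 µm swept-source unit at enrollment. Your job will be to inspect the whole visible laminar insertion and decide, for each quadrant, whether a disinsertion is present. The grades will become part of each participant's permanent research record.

1. Treat gaps on the enrollment scan as candidates only. Polarization-dependent detection can create a dark band beside the lamina that outlasts averaging and appears on multiple B-scans and en face.
2. Book polarization-diversity OCT (512 × 256 A-scans, 6 × 6 mm) with balanced reference powers, so that both orthogonal channels contribute on equal terms.
3. Build |E1 + E2|² and |E1|² + |E2|² from the complex signals. The former mimics the enrollment scan, while the latter is polarization-independent and removes the false band.
4. Locate the candidate in the former image first, because a slice mismatch can look like a disappearance.
5. Grade that site on the latter image, in B-scan and en face views. Reject gaps that fill in, since light was returning from them all along. Accept persistent gaps without vessel shadows as disinsertions, since they are probable structural defects.
6. When rescanning is impossible, keep the candidate out of the confirmed total, because conventional images cannot decide it. Record the device and "Suspected laminar disinsertion; birefringence artifact not excluded."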